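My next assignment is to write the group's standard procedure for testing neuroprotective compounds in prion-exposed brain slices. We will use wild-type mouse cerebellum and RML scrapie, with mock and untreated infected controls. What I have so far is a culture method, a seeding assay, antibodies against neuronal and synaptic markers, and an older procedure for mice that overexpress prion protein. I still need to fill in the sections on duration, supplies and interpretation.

I should take the duration from when neurons die in animals of the same genotype and prion strain, because tissue in a dish can be just as slow. For CD1 with RML, that means expecting a plateau in prion load at about eleven weeks and visible loss only from about twenty. Even twice the old six-week endpoint would probably finish before there was anything to protect against.

The procedure will therefore specify harvests every 28 days up to day 168, with replicates concentrated on days 140 and 168 and the final harvest as the main test. Good cultures can go the distance. Supplies must cover all 24 weeks, including a second batch in case the first fails.

Users will track seeding activity to find their own plateau, then measure Rbfox3 and Syn1 area in the granule layer. They may judge a compound only once untreated infected slices show loss against mocks of equal age.

I will mark the dates as provisional, since the supporting evidence is limited, and require a pilot before anyone shortens the schedule or changes the model.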